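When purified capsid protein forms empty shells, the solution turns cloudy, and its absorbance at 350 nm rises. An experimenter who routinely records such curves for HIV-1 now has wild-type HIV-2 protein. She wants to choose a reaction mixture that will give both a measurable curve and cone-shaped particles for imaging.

Scattering requires subunits to associate, and HIV-2 association depends on which anion surrounds them. NaCl leaves the curve flat even at 3 M with inositol hexakisphosphate (IP6), whereas glutamate raises it within minutes. Hence, combine 200 µM protein with 1 M potassium glutamate and 1 mM IP6 at 37 °C.

Spheres also scatter, however, and they predominate at the acidic pH used for HIV-1 cones. Hence, buffer at pH 7.0 with 50 mM HEPES to get cones and tubes. Reports from different groups conflict, so try both salts and image the products.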